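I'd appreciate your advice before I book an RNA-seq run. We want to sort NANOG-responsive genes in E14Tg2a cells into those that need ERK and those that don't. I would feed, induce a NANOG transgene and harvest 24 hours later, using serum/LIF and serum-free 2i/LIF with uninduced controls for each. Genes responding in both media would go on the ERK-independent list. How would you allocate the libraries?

Spend them first on serum/LIF with and without 1 µM PD0325901. A gene that responds over a day in 2i has not been tested with ERK continuously off. The CHIR99021 in that medium increases phosphorylated ERK (pERK), which reappears from around the eighth hour, whereas PD alone in serum/LIF suppresses it until your harvest time.

Endogenous Nanog itself would land on the wrong list. Its repression by NANOG is lost with PD alone but continues in 2i, presumably supported by the recovering ERK activity.

Give the cells at least two passages in each medium. Because other groups report mixed results, check suppression in your cells before paying for sequencing. Run 2-hour and 24-hour lysates from 2i and both serum conditions on one membrane, probing for pERK and total ERK. Should signal return in both inhibitor media, try a higher PD dose or an extra feed and repeat the blot.

Once suppression holds, sequence replicated induced and uninduced samples and calculate fold changes within each medium. Draw your ERK-independent list from the genes whose responses survive PD alone.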